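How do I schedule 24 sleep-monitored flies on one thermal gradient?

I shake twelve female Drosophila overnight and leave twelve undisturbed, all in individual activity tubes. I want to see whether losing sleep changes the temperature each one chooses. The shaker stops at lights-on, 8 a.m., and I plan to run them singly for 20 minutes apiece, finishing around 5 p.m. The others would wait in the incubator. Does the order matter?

**Best answer:** The trial length matters more. Cut it to three minutes, which is about how long a single fly takes to settle. One reading then is much like one at 20 minutes, a duration inherited from testing groups.

Your queue could erase the effect. Sleep loss raises preference by only about 1–2°C, and a couple of hours of recovery sleep can remove that shift. Most of your flies would have longer than that to nap. Meanwhile, preference rises through the day in controls too.

Put one fly on the equilibrated 18–30°C runway, leave it alone for three minutes, and note the temperature at its resting spot. Retrieve it, check the gradient and continue, alternating shaken and rested flies. No tracking is needed. Allowing two minutes for handling, 24 × 5 = 120 minutes, so everything fits between 8 and 10 a.m. Stagger removal from the shaker so that each deprived fly has the same brief delay before testing.

This timing has had little independent checking. Try spare flies at 3, 10 and 20 minutes, about a dozen each, and look for drift large enough to matter.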